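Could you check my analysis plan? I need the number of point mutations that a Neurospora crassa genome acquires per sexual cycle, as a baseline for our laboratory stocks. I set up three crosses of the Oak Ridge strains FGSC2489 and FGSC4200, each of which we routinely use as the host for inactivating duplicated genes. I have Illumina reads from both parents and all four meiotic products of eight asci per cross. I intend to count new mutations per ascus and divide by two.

Dividing by two is right for these crosses. It fails when one parent is deficient in repeat-induced point mutation (RIP), as the wild isolate Mauriceville (FGSC2225) largely is. That genome gains a handful of mutations per cycle instead of well over a hundred, even with a proficient partner, so including it roughly halves the estimate. Both of your parents, however, inactivate duplications that they themselves carry. Each has already shown its competence, and you can go ahead.

1. Call variants in all four products, and remove any present in either parent.

2. Count each mutation segregating 2:2 once per ascus. List the rare 3:1 mutations separately. Your parents are nearly isogenic, so you will seldom have flanking polymorphisms to show parental origin, but the average does not require them.

3. Align the reference to itself, and label matches exceeding 65% identity over at least 100 bp as duplicates. Make their 400 bp flanks a second class and the remainder a third.

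4. Pass simulated mutations through your pipeline, and divide each class's count by the fraction recovered there. This matters because most mutations fall in repeats, where short reads map poorly.

5. Add the corrected counts for each cross. Divide by eight asci and then by two parental genomes to obtain mutations per genome per cycle.

6. Describe the spectrum. Expect nearly 90% of mutations to lie in duplicates, and about 90% of those to be C-to-T or G-to-A changes, mostly clustered on one strand.

7. If you need a coding rate, count coding mutations directly. Multiplying the total by the genome's coding fraction overshoots about tenfold.

Report the mean of the three crosses with their spread. Label it as the sexual-cycle rate for Oak Ridge, since proficient backgrounds vary widely and RIP does not operate during vegetative growth.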